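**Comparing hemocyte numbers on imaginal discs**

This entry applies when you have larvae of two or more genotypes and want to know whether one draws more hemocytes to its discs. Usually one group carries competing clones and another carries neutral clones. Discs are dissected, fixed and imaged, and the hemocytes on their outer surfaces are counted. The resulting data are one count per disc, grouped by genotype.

Titrate your washes before comparing genotypes, starting from three or four gentle washes of 10 minutes each. Washing decides which hemocytes get counted. Omitting it preserves a noisy background, and overdoing it removes the recruited cells too.

1. **Label genetically, ideally in the nucleus.** Antibodies add many washes. If they are essential, record every wash and agitated incubation between fixation and mounting, and validate against a reporter.
2. **Fix in 4% paraformaldehyde at room temperature for 30 minutes.** Keep the full time, because the effects of shorter fixation and rough washing have not been disentangled.
3. **Rotate gently in PBS with 0.1% Tween-20.** A static soak cannot be trusted to clear loose cells, and force may matter as much as wash number.
4. **Build a retention curve.** This is the decisive step. Mount controls and a known recruiting condition after each of zero to five washes and after any complete stain, then plot counts per disc. Select a point where controls are low and steady while positives keep cells. Experience in other labs is mixed, so verify the separation yourself.
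5. **Accept greater losses from controls.** Their hemocytes are mostly loose, whereas recruited ones appear to spread and grip. Skipping washes to prevent unequal loss hides the signal.
6. **Lock the protocol and collect independent samples.** This stops you from tuning the conditions to the answer.
7. **Read negative results against the curve.** Crowded, variable controls point to insufficient washing. Nearly bare discs throughout, positives included, point to excess.
8. **Measure nuclear area.** Larger areas suggest flattening, and two size classes can be seen without washing, so this check is independent of cell loss.
9. **Report wash-resistant hemocytes per disc.** Include wash number, duration and agitation, because they define the count.

Support comes mainly from Myc competition, and stronger adhesion is inferred. Do not extend the result to embedded cells or total contacts in living larvae.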